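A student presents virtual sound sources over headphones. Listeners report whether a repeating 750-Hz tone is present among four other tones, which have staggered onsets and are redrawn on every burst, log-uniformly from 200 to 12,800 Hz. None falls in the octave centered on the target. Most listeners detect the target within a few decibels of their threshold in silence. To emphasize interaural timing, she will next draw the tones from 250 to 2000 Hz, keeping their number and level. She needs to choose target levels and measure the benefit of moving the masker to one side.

**Question 1. How much should she expect co-located thresholds to rise?**

She should plan for about 20 dB. The energy calculation is 10 log10(old width / new width), with widths in octaves excluding the protected band, and gives 10 log10(5/2), or 4 dB. However, detection among a few random tones depends mainly on hearing the target as a separate stream. That is often easy when the tones are widely scattered and becomes hard when they all lie nearby. Masking can then be as strong as if they were inside the protected band.

The 20-dB figure rests on limited evidence, may partly reflect practice and listener differences, and has no established mechanism, so she should pilot it.

**Question 2. How should she set up the measurements?**

First, she should express each threshold relative to that listener's quiet threshold. Those near quiet have the most room to worsen, while anyone already heavily masked may barely change, so individual differences should shrink.

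Second, she should measure an energetic reference using the same tone count, level and timing, with the tones within a third of an octave of 750 Hz. This is her first estimate of the narrow-range, co-located threshold, and her target levels should bracket it generously.

Third, she should interleave both ranges in the same listeners and add a condition matching tones per octave. Ten tones over five available octaves match four over two, which helps separate bandwidth from density.

**Question 3. How should she calculate and interpret the spatial benefit?**

Within each range, she should subtract the separated threshold from the co-located threshold, then check each listener for a floor effect. Someone only 5 dB above quiet has only about 5 dB to gain. Release may therefore be far larger with the narrow range, although strong masking does not guarantee it.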